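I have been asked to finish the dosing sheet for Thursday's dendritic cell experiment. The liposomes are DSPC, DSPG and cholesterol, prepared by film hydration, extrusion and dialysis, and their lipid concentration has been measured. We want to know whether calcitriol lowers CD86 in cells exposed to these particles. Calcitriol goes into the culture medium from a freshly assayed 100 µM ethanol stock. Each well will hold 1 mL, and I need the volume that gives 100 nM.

DSPC and calcitriol together make me think about where the drug enters the procedure. When it is dried into a DSPC and cholesterol film, only about 2% remains after extrusion and dialysis, regardless of charge. That would call for switching to DOPC, which keeps about 60%, and assaying the product.

Here the calcitriol goes straight into the medium from a solution of known concentration. It never passes through the extruder or the dialysis bag, so it cannot be lost there. An ordinary dilution gives the administered dose, and the lipid recipe can stay as it is.

The volume is 0.1 µM × 1,000 µL / 100 µM, which is 1 µL per well. For easier pipetting, I will prepare treatment medium with 10 µL of stock in a final 10 mL. That makes 0.1% ethanol, which I will match in the other wells.

The sheet will list vehicle, calcitriol alone, liposomes alone and both together, with equal lipid in the last two. I will compare CD86 between those two groups within each donor.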